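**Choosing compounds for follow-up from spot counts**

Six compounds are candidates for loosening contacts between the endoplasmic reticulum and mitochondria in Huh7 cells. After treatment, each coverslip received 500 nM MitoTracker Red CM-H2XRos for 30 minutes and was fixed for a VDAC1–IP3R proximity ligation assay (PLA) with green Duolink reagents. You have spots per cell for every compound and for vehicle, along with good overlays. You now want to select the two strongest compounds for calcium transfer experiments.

**Concern.** These counts may give the wrong ranking. MitoTracker loaded before fixation can lower PLA spot numbers, and its uptake depends on membrane potential. A compound that alters potential could therefore suffer a different loss from vehicle, which would distort its apparent effect.

**Remedy.**

1. Repeat the treatments on paired coverslips, giving MitoTracker to only one of each pair. Process them together, with undyed controls lacking primary antibody.
2. Count only the undyed coverslips, using maximum projections of whole cells and a common threshold set from the controls.
3. Rank by percentage reduction, 100 × (1 − treated/vehicle), using spots per nucleus.
4. Confirm location in single planes of the dyed partners, and measure mitochondrial volume there to detect compounds that simply deplete mitochondria. Measure content by immunofluorescence if potential changes.

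**Can the old counts be corrected?** They cannot, because the evidence is thin and the size of the loss is unknown. Trust them only if identically imaged pairs show a loss that is small beside the differences between compounds and similar for every treatment.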